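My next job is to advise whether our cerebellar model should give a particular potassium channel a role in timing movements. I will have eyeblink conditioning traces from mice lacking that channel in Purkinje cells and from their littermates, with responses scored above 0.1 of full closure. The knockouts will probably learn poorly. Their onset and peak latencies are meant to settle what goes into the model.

Poor learning needn't mean altered timing. Stray movements seem to pass this threshold, though that's only anecdote, and they might fake a latency shift. I'll graph size against latency and fit timing with and without an amplitude covariate.

Since adjusting might remove a true channel effect, I'll also score unscreened stimulus-free periods identically, comparing their detection rate with cued trials.

If false detections weigh more in knockouts and adjustment reduces the shift, I'll advise from the adjusted fit, showing both. Given agreeing fits or few false detections, I'll base my advice on the unadjusted one.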